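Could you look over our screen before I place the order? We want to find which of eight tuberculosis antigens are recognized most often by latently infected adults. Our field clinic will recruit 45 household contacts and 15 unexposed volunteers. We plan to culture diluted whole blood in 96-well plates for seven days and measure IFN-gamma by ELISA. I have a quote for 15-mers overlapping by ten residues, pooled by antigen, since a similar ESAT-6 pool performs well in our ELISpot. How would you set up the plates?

Change the order to recombinant proteins. Pools that perform well in ELISpot can yield little or no IFN-gamma after a week in whole blood. The response needs sustained stimulation of proliferating cells, and blood proteases probably destroy short peptides too early, so you could reject good antigens.

1. Specify low endotoxin. Exposure in EU/mL equals EU/mg × µg/mL ÷ 1,000. As a precaution, aim below about 0.1 EU/mL, which means under 20 EU/mg at the dose below.

2. Run a pilot first, because the evidence is preliminary, degradation is unproven, and labs disagree. Test ESAT-6 as peptides and as protein, overnight and for seven days, in sensitized and unexposed donors. Peptide responses that appear only overnight suggest a format artifact. Protein responses in unexposed donors suggest contamination or cross-reactivity, which can exaggerate the protein's advantage.

3. Dilute blood 1:5 in RPMI with glutamine. Mix 100 µL with 100 µL of protein at 10 µg/mL, giving 5 µg/mL in 1:10 blood. Confirm this volume in your pilot, since the advice rests on 1 mL cultures.

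4. Give every donor medium, mitogen, ESAT-6 protein and an irrelevant protein produced like the candidates. Mitogen shows that the cells can respond, but it cannot reveal antigen degradation.

5. Incubate at 37°C in 5% CO₂, harvest supernatants on day 7, and subtract each donor's background.

6. Set positivity thresholds from the unexposed volunteers, then compare responder frequencies among antigens tested in the same format.

If you can obtain only peptides, move to overnight whole blood or ELISpot, accepting that these favor circulating effector cells. Isolated mononuclear cells also appear to work with peptides over a week, though support is thin. Higher or repeated peptide doses are untested remedies. Never drop a candidate solely because its pool was negative in week-long blood culture.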